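A hasty reader of histone mass spectra might count every satellite peak as a natural variant. Yet precipitating these proteins from basic buffer with acetone can add satellites, probably because base turns acetone into compounds that attack protein.

Similarly, a chemist who links two amino esters by long heating with base can get mixed stereoisomers from pure ingredients, probably because the base also removes and replaces protons at their stereocentres. Both procedures manufacture close relatives of the real molecule.

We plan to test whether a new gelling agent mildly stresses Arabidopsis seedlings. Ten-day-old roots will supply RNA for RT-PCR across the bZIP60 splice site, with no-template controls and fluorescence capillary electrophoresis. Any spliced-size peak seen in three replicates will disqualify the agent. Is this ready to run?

Here too, a reaction precedes detection, and any by-product will be credited to the sample. PCR stands where acetone and hot base stood. It can make a small, reproducible spliced-size peak from unspliced bZIP60, probably because of the double hairpin at the splice site. A harmless agent could be rejected, and template-free controls would give no warning.

The plan needs a measured background, since the troublesome step cannot simply be dropped. Amplify genomic DNA, which contains no spliced molecules, alongside the samples at matched unspliced input, and subtract its signal. If dilutions show that the unspliced peak saturates, report corrected copies from a spliced RNA standard curve instead of percentages. Then compare with roots on the usual agar.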